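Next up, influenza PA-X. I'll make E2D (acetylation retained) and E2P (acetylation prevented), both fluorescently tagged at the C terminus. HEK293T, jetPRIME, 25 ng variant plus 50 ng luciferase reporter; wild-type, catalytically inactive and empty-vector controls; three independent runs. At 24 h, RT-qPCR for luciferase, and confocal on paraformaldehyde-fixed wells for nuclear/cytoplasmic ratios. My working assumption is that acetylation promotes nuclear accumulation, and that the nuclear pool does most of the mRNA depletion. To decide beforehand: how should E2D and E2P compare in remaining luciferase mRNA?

The obvious expectation is that E2D leaves less luciferase mRNA than E2P. E2D keeps an N terminus that NatB can acetylate, so it should accumulate in the nucleus and deplete the reporter much as wild type does. Proline at position two prevents acetylation, so on my assumption E2P should be less nuclear and less effective.

Could the fluorescent tag erase that difference? It brings the protein to roughly 55 kDa, which slows passive movement through nuclear pores, but both variants carry it, it leaves the N terminus free, and 24 h is long relative to nuclear transport. The substitutions also leave the catalytic residues intact. Very high expression could let even a weakened variant exhaust the reporter, but 25 ng is a modest dose, and qPCR can resolve differences even among strongly depleted samples. If E2P were less abundant, that would widen the gap in the predicted direction, affecting its explanation without reversing the order.

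The straightforward prediction holds. E2P should leave more luciferase mRNA than E2D and show a lower nuclear/cytoplasmic ratio. E2D should sit near wild type, with E2P shifted towards the catalytically inactive and empty-vector controls, though it may retain some activity.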